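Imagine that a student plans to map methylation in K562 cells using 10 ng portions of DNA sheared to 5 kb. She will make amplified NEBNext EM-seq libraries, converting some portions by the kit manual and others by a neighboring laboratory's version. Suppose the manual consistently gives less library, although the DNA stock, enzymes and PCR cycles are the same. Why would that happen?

Question 1. Which procedural difference is known to produce this pattern?

A difference in denaturation does, so she should compare that step first. Small amounts of multi-kilobase DNA give more library after about 67% formamide at 80 °C than after the manual's 20% at 85 °C. Had she used only the manual, she might have blamed her limited input.

Question 2. Why does that change raise yield?

Formamide lowers the melting temperature of DNA, but the reason for the gain has not been tested. Gentler heat might break fewer long strands. Alternatively, more formamide might keep strands apart, letting more emerge from deamination and cleanup as usable templates. Her yields cannot distinguish these ideas.

Question 3. How should she prepare her remaining samples?

Either explanation leads to the same procedure. She should collect the oxidized, bead-cleaned DNA in 6.6 µL of elution buffer, add 13.4 µL of formamide, incubate for 10 minutes at 80 °C and chill right away. Because APOBEC functions in the diluted carryover, she should add its reagents to 100 µL with no cleanup beforehand.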